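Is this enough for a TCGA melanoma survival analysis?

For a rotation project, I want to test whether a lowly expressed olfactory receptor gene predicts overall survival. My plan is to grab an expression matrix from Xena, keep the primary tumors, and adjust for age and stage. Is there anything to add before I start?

Fitting one model to one matrix is customary, but it hides any dependence on the pipeline. For LHFPL5, also lowly expressed, switching pipelines reshuffles patients and can flip significance. That isn't established for weak genes generally, so check yours.

One straightforward option is to get both STAR and legacy RSEM values, picking your primary before seeing survival. Z-score each across identical patients and fit matching Cox models. Show both hazard ratios with intervals, plus Spearman's rho and the fraction swapping median halves. If significance flips, stick with your primary and flag the source sensitivity.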